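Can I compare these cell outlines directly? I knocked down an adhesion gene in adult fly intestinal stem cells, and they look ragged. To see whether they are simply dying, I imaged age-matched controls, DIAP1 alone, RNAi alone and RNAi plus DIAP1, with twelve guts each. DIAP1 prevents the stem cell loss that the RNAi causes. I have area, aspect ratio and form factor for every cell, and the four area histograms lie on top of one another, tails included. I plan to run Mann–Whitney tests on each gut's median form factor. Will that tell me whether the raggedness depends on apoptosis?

Best answer: Yes, run the tests as planned.

A direct comparison misleads when the genotypes differ in cell size. DIAP1 can enlarge these stem cells by itself, and bigger cells tend to be more convoluted, so a shift in size can pass for a shape defect or a rescue. You would then need to compare cells of similar area. Your four area distributions agree, even in the tails, so size cannot account for a difference between groups. Restricting the range would only throw away cells.

Take the median form factor, 4π × area/perimeter², for each gut. Test RNAi plus DIAP1 against DIAP1 alone to see whether the defect persists, and against RNAi alone to see whether it is rescued. Give the size of each difference along with its p-value. Look at aspect ratio too, since a smooth but elongated cell also has a low form factor.

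The restored stem cell numbers show that your DIAP1 works. If both RNAi groups are about equally ragged, and more so than DIAP1 alone, apoptosis is probably not the main cause, although other kinds of cell death remain possible.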